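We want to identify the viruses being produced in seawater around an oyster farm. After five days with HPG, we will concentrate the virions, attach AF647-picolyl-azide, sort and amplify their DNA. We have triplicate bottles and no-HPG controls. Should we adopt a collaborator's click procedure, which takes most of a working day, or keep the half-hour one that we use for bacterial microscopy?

Consider how the detection task is changing. A microscope can gather light from a stationary object, whereas a sorter gets microseconds per particle. When the particle is also tiny, labeling that once looked generous may no longer lift it above noise.

You are making both changes together. Your quick method could deliver only the brightest virions, leaving you to list the others as inactive around the farm.

Start with the longer procedure, provided that it excludes oxygen and keeps the dye very dilute. That combination can improve both brightness and background, and the DNA can still be amplified and sequenced. Look for argon-bubbled solutions, 0.1 µM azide, 0.5 mM CuSO₄, 2.5 mM THPTA, and sodium ascorbate and aminoguanidine at 25 mM each. Mix it fresh and allow six hours at room temperature, in the dark, in a closed tube with minimal headspace.

Six hours is a working default on limited evidence. If you want the time back, click portions of labeled and control concentrate for each duration, compare them at identical settings, and shorten the reaction only if the positives remain well separated.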